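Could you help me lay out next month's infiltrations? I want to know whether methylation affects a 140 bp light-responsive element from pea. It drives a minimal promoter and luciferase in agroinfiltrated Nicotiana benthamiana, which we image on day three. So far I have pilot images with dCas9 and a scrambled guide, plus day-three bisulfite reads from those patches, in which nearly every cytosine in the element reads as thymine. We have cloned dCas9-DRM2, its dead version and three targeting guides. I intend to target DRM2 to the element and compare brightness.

Targeting a methyltransferase alone is the standard test, and its weakness is that it assumes there is room to add methylation. If the leaf has already methylated the incoming element, even a sensitive element may not respond, and it takes a demethylase such as TET1 to reveal the dependence.

Your pilot settles that concern. Bisulfite makes unmethylated cytosines read as thymine, so your element is essentially unmethylated in the relevant tissue on the day you image. Go ahead with DRM2.

1. Keep the reporter, infiltration conditions and imaging day the same as in the pilot, so that your baseline still applies.

2. Use one central guide and one near each end, in separate mixtures. Editing may reach only a short distance, so one failed guide says little.

3. Combine each guide, and the scrambled guide, with active dCas9-DRM2, dead dCas9-DRM2 and dCas9 alone. The last two show what occupying the DNA does by itself.

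4. Include a reporter carrying only the minimal promoter and another carrying a known methylation-independent element. Neither should respond.

5. Put the treatments you will compare on the same leaf, rotate their positions, and repeat across independent plants.

6. For each guide, calculate R = (targeting/scrambled with active DRM2) ÷ (targeting/scrambled with dead DRM2). Test log R against zero, with plants as the replicates.

7. Read R below one as repression by methylation and R above one as support. If dead DRM2 or dCas9 alone shifts the signal about as much as the active enzyme does, suspect a binding artifact.

8. Bisulfite sequence the reporter from targeting and scrambled patches. If methylation rose and brightness held steady, you have evidence that the element tolerates methylation at those sites in this assay. If methylation did not rise, the result is inconclusive, and you should try other guides or another methyltransferase.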